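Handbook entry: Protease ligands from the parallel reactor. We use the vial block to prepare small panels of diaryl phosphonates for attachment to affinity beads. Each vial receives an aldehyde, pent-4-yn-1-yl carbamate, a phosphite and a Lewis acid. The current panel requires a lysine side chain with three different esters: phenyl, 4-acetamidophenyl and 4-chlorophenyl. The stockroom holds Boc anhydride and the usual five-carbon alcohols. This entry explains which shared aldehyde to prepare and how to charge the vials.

1. Choose 5-azidopentanal, which should condense in roughly 60–70% yield, although precedent is limited. Mono-Boc aminopentanal cyclises. Adding a second Boc still leaves you with 5% or less, possibly because the Lewis acid removes it.
2. Make the aldehyde by Dess-Martin oxidation of 5-azidopentan-1-ol that has been washed free of inorganic azide, which is dangerous with dichloromethane, acid or copper. Use small quantities behind a shield and never distil, because small organic azides can explode.
3. Charge each vial according to its phosphite, since conditions do not transfer reliably. Triphenyl phosphite takes catalytic copper(II) triflate in dichloromethane. The 4-acetamidophenyl reagent takes boron trifluoride etherate in acetonitrile. Screen the 4-chlorophenyl reagent, for which this route is an extrapolation.
4. Stir for 16 hours at room temperature. Exclude reductants, which could trigger copper-catalysed cycloaddition.
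5. Shake each purified product with polymer-supported triphenylphosphine in THF for about 72 hours, adding water to hydrolyse the iminophosphorane. Filtration then removes the reagent.
6. Verify azide loss by infrared, and intact esters and alkyne by NMR and mass spectrometry, before coupling.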